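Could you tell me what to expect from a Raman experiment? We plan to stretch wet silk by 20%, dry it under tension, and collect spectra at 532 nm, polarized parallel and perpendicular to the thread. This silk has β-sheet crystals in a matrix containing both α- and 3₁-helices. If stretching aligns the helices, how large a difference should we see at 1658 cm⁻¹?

You are asking one peak to report on two structures, and when the parts of a sum move opposite ways, the sum may barely move. Seedlings transferred to the herbicide fluridone gain branches on old root and lose them on new root, so a whole-root count can miss both responses.

For your amide I peak, calculated values of (I∥ − I⊥)/(I∥ + I⊥) are roughly +0.7 for axial α-helices and −0.7 for axial 3₁-helices. You could therefore see either sign, or almost no difference despite excellent alignment, and wrongly decide that stretching failed. This cancellation probably happens in at least one silk, but I can't predict the balance in yours.

Fit both spectra together from 1150 to 1750 cm⁻¹ and examine the helical bands at 1266, 1241 and 1416 cm⁻¹. If cancellation is hiding alignment, they should remain polarized. Give most weight to 1266 and 1416, since your β-sheets also polarize 1241. Treat the helices as random only if these bands, like amide I, match closely between polarizations across replicates.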